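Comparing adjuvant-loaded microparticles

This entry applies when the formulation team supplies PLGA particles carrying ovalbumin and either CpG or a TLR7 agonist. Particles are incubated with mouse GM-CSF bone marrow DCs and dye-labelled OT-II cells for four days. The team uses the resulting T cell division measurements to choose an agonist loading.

1. Plate each formulation with solvent, 40 μM L-NMMA, 10 μM indomethacin, and both. These payloads induce suppressive nitric oxide and prostaglandin E2, so potent particles can appear inactive, even with L-NMMA alone.
2. Normalise to antigen-only particles within each arm, because inhibitors also raise baseline division.
3. Report uninhibited division, nitrite and PGE2 beside rescued division. Less suppressive formulations may outperform the rescued leader in animals.
4. Verify the choice in mice around day eleven, because that prediction has little supporting evidence and needs validating for particles.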